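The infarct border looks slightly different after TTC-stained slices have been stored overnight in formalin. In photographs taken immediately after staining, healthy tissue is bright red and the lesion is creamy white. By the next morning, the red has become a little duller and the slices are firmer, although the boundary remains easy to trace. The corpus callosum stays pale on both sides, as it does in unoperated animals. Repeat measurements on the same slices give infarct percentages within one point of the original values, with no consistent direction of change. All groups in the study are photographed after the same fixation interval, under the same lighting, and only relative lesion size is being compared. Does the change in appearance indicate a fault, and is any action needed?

No, there is no fault, and you don't need to change anything. Formalin firms the tissue, and the red formazan produced by TTC commonly looks a little duller after a night in fixative. The pale corpus callosum is also normal, because white matter stains weakly with TTC, as your unoperated animals show.

Your repeat measurements are the check that matters. Agreement within one percentage point, with no consistent direction, is what you would expect from ordinary tracing variation. Any slight shrinkage largely cancels when the lesion is expressed as a percentage, and using the same fixation interval and lighting for every group keeps the comparison fair.

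Carry on as you are, keeping the slices in the dark while they fix, since light can alter the colour, and state the fixation interval in your methods.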